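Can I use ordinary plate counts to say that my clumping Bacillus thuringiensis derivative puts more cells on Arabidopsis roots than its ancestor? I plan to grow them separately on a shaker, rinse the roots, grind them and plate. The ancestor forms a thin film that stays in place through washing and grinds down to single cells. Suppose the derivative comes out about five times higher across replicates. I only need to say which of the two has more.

Your clumping strain would already be ahead of an ancestor that is being counted essentially in full. Rinsing causes trouble when a thick, aggregated biofilm shears off and a heavily colonized root looks poorly colonized. Here, any such loss would count against the winner, so recovering the shed cells could only widen its lead. The same goes for clumps that survive grinding. Ordinary rinsed counts can detect this kind of improvement over an ancestor. Rinse both gently and identically, plate as planned, and report the derivative as higher if those counts hold.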